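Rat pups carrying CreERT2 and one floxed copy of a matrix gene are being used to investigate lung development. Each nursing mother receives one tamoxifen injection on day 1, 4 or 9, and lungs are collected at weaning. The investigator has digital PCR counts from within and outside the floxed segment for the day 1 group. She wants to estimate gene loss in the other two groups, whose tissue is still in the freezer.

Each cell starts with two inside copies and two outside copies. Recombination in a fraction f of cells lowers the inside average to 2 − f. If R is the inside/outside ratio and R0 its wild-type value, percent deletion is therefore 200 × (1 − R/R0).

Nothing in this relation carries f from one induction age to another. In mouse kidney, measured deletion after dosing through milk can fall tenfold or more in about a week, outrunning growth. Whether rat lung behaves similarly is uncertain, so thaw tissue from several litters and measure the matrix gene for every induction day.

Design the day 9 measurement for 1% or less. Setting f to 0.01 moves the ratio by only 0.005, below ordinary scatter. Retained circles of excised DNA would shrink that shift further.

Count recombined junctions at all three ages as well, calibrating against DNA with a known deleted fraction. Since n positives give a relative error near 1/√n, merge wells to reach 100 for about 10% error. Run early-induced and uninduced samples alongside.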